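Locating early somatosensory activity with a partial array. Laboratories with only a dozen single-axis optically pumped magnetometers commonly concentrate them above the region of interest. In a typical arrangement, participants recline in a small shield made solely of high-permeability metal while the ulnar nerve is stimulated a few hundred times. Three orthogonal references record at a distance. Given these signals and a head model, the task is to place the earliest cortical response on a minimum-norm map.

Reference regression alone may leave enough interference to obscure and mislocate this response. Begin, therefore, with a pipeline that follows filtering, bad-channel removal and regression with first-order homogeneous field correction (HFC).

Let N be the n × 3 matrix of unit sensing directions. HFC replaces data Y with MY and lead field L with ML, where M = I − N pinv(N). Subsequent covariance inversion uses rank n − 3.

Expect sensor responses to fall by roughly half, since a small array cannot fully distinguish cortical fields from uniform ones. This loss is a poor guide to HFC's value: whenever noise falls by a larger factor, the smaller response is the better measurement.

Process the same channels and trials both ways, and evaluate SNR = |peak mean − baseline mean| / baseline standard deviation in sensor and source space. Retain HFC when SNR improves across participants and localisation remains close to the central sulcus. This check matters because support comes from limited hardware. HFC can hurt when interference is weak or nearly parallel sensors cover one field lobe, and beamformers may gain nothing.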